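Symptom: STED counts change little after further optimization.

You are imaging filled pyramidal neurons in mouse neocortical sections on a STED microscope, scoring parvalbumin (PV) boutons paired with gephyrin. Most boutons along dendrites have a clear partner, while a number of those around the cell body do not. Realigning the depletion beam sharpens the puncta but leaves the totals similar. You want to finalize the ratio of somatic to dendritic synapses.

Likely cause: The scoring rule excludes real synapses. Expect gephyrin to be undetectable at a fifth to a third of PV synapses on the cell body, compared with around a tenth on dendrites. This lowers your ratio by roughly 10–25%, and sharper optics cannot recover what the rule rejects.

Remedy:

1. Label fresh sections for PV, VGAT and GABA-A receptor α1 alongside the fill.
2. Accept a touching PV bouton if it contains VGAT and faces α1 on the filled cell in 3D. Begin with a maximum edge-to-edge gap of 0.15 µm. Missing gephyrin must never disqualify it.
3. Offset the α1 channel to estimate accidental pairings.
4. Identify a subset of synapses independently, preferably by electron microscopy, and find the fraction your rule detects on somata and, separately, on dendrites.
5. Subtract accidental pairings from each count and divide by the matching fraction.

Verification: Vary your thresholds, and report all contacts beside receptor-confirmed ones. Some unpaired boutons may innervate neighboring cells. Do not substitute the approximate losses above for step 4, since their evidence base is small and α1 coverage also needs validation.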